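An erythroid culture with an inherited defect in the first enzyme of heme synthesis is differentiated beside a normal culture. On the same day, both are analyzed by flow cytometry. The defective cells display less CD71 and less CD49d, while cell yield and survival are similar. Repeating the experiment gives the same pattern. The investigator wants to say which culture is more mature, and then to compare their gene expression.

**Question 1. Do two reduced markers show that the defective culture is ahead?**

No. Their decline tracks maturation in normal cells, but heme-deficient, iron-loaded cells can show the same decline while being less mature. Although CD49d is not a classical iron-regulated protein, a single disturbance may shift it along with CD71. Repetition reproduces the bias, and good survival does not exclude it. With flow alone, report that both markers are lower and may not follow maturation under these conditions.

**Question 2. What should decide the ranking?**

Morphology should decide it, with rescue as a check. Score May-Grünwald-Giemsa cytospins blind for the proportions of proerythroblasts and basophilic, polychromatic and orthochromatic erythroblasts. Give most weight to nuclear condensation and size. Cytoplasmic color, heme and globin are all affected by the defect regardless of stage.

Assess loading with a labile iron probe and Prussian blue, with and without added iron, such as 100 µM sodium ferrous citrate. Count a ring sideroblast when five or more granules span at least a third of the nuclear circumference. Normal transferrin receptor mRNA does not rule loading out.

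Finally, bypass the enzyme with 1 mM 5-aminolevulinic acid during differentiation and score again. More heme, more late forms and fewer rings support a maturation defect due to lack of heme.

**Question 3. If the defective cells prove younger, how should expression be compared and reported?**

Collect normal cells earlier, when their morphology is no more advanced than that of the defective cells. Avoid sorting on the doubtful markers. A deficit that survives this comparison is unlikely to result from delay alone, and every assay needs its own such control.

State that flow and morphology disagreed, and make no claim about rate without a time course. The reversal has a narrow evidence base, iron's role is unproven, and slides are fallible too, so each new model needs these checks.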